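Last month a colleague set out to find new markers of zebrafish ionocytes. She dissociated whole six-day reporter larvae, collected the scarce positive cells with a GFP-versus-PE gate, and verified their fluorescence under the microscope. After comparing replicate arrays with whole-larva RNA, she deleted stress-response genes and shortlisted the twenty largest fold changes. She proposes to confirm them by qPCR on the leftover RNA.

The shortlist may describe the pancreas. Neither her gate nor her microscope excludes fluorescent digestive cells, whose enzyme messages are so plentiful and tissue-specific that slight carryover can outscore genuine markers sitting nearer array background. The proposed qPCR would confirm that same carryover.

She should identify each leading gene's home tissue and put aside any single-organ cluster foreign to ionocytes. Next she should see where recognized ionocyte-specific genes fall, possibly hundreds of places lower, and sample candidates to that depth. In situ hybridization on intact larvae will show which belong.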